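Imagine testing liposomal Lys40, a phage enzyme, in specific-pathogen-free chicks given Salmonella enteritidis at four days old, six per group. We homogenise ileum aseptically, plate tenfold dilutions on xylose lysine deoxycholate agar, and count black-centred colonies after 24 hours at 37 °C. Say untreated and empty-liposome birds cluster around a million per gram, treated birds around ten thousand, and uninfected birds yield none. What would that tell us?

Let's follow the Salmonella from bird to plate. Some pass into the caeca, some are shed and some invade other organs, so we are sampling only those in the ileum. Homogenising releases them from mucus and tissue, and any fraction left behind should be similar across groups.

Residual Lys40 could enter that homogenate too and keep killing in the tube. To explain our result, though, it would have to remove 99% of the bacteria during processing, diluted and surrounded by tissue debris, having failed to do so in the warm gut. With cold handling and prompt dilution, that is unlikely.

Next, the survivors must grow on deoxycholate, which can suppress cells with damaged envelopes. That could enlarge the gap somewhat, but we would need 99 of every 100 living cells to fail on the plate despite persisting in intestinal bile. Empty liposomes cause no such loss, and injury alone is a strained explanation.

Finally, we count black centres. Could other hydrogen sulphide producers, such as Proteus or Citrobacter, be contributing? They would need to approach ten thousand per gram to distort even the treated count, and our uninfected birds yield none, so we can set that aside.

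We can read this as liposomal Lys40 lowering culturable ileal Salmonella by about two logs, or 99%, at the sampling time, with the carrier alone having no evident effect. The birds remain infected, and we haven't measured caecal carriage or shown that encapsulation outperforms free enzyme.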